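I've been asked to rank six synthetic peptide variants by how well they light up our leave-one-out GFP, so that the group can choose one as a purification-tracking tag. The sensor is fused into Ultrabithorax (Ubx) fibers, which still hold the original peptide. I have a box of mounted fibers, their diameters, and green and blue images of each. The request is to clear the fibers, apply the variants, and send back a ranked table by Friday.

My ranking will mean nothing unless the cleared pockets can accept peptide. I'm tempted to use acid with little salt, letting repulsion push the old peptide out. But Ubx is positive, and the empty pocket's negative rim seems to grab it once the pH rises. All six variants could then look like nonbinders.

So I need 1.0–1.25 M NaCl when I strip and when I refold. Using 0.5 M won't rescue binding, and 1.5 M would bury my differences in background. Detergent alone won't substitute.

I'll use four 10-minute baths, each containing 50 mM Tris and 50 mM NaH2PO4:

1. I'll strip at pH 2.0 with 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol.
2. I'll wash at pH 8.75 with 0.3 M NaCl, the one deliberate drop in salt.
3. I'll move to pH 7.5 with 1.25 M NaCl, 0.1% CHAPS to help remove SDS, 10 mM 2-mercaptoethanol and 10 mM imidazole.
4. I'll repeat that bath with 20 mM imidazole.

Then each group gets one variant at 120 µM, overnight at 25°C, in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0. I'll choose 10–20 µm fibers, since thick ones seem to retain peptide, and include original-peptide and no-peptide controls.

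I'll normalize green signal to diameter and blue dityrosine fluorescence, then to untreated fibers. The controls come first, because the salt window has little replication behind it and the blocking explanation is unproven. If both are dark, I'll try more salt. If both are bright, I'll try less.

Once they separate, I can rank variants by their ratio to the no-peptide control. Each fiber gets used once, as repeated cycling isn't established, and I'll note that this ranks responses at one high concentration only.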